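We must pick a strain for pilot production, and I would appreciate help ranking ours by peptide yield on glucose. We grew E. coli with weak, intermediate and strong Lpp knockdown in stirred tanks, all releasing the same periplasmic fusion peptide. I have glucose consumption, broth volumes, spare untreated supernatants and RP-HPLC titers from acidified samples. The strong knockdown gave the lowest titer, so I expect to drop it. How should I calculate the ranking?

Keep that strain until you have remeasured the titers, because your assay's recovery may depend on knockdown strength. HPLC can remain usable with weak knockdown yet miss nearly all product with strong knockdown, probably because shed outer membrane vesicles protect it from acid. That could reverse your ranking, and spike recovery or plate tests would not warn you.

First, heat each untreated supernatant in SDS sample buffer. Run dilutions on Tricine gels with purified standards and preinduction controls, then quantify intact Coomassie bands within the linear range. Band micrograms divided by original supernatant microliters gives g/L.

Next, calculate yield as titer × liquid volume fraction × broth volume in liters ÷ grams of glucose consumed.

Rank on those yields, treating differences within replicate error as ties. Retain HPLC for a strain only if it matches the gel in early, middle and late samples. That check matters because this behavior is documented for just one peptide and host.

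Finally, try purifying from the leading strains, since the gel counts enclosed product that your process may not recover.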